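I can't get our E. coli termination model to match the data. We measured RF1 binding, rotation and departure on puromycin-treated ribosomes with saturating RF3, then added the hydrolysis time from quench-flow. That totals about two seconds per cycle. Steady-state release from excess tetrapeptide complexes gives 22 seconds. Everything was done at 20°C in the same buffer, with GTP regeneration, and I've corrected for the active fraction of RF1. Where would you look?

I'd look first at the join between the two experiments. Your sum assumes that a ribosome just after RF1-catalyzed hydrolysis behaves like a puromycin-treated one. But newly terminated ribosomes appear to need a slow activation step before rotating, even with saturating RF3. At 20°C with a short peptide it takes roughly 20 to 30 seconds, which would fill your gap. Quench-flow stops counting before it, and ribosomes that rebind RF1 skip it, as your puromycin-treated ones probably do. Its physical cause is unknown, so confirm it on your complexes.

The direct test is to repeat the rotation and RF1 departure measurements on the actual tetrapeptide complex, with saturating RF3. Omit RRF and analyze first and later RF1 bindings separately. If only the first waits about 20 seconds to rotate, add an RF3-independent step of about 0.05 per second there in your model. Then follow a labeled peptide by anisotropy, alongside quench-flow on the same substrate, to check that it leaves well before rotation.

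If RF1 still leaves within two seconds, I'd check these in order:

- RF1 may be rebinding empty ribosomes. Products and complexes that lost their peptide during preparation still display a stop codon. Use rates from the first 10% of the reaction, and spike in post-termination complexes to measure the competition. You'd need roughly ten futile visits per productive one to explain the whole gap.
- The turnover assay may not be saturated. Triple the complex and RF3 separately, since RF3 that saturates a dilute assay can fall short with excess ribosomes. If the rate rises, titrate to the plateau.
- Your fits may miss long-lived events. Turnover depends on the mean dwell time, so a slow minority can dominate it. Record for longer and, if these are single-molecule data, lower the illumination and count molecules that never rotate.

If the direct test will take a while to set up, start with a burst experiment at about five complexes per active RF1, sampling from below one second to two minutes. One fast equivalent followed abruptly by the slow rate puts the bottleneck after hydrolysis, while no burst points to binding or chemistry. Also try turnover at 30°C, where activation takes a second or less and most of the gap should close.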